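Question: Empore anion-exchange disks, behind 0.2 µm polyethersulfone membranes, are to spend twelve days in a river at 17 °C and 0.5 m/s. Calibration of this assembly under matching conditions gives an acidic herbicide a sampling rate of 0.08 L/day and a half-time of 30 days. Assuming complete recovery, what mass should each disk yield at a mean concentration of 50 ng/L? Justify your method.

Model answer: A long exposure gives a proportional result only if the collector neither deteriorates nor approaches equilibrium. Bare disks in fast river water can begin to lose integrity after about seven days, by an unknown process, making them difficult to analyse. They are accordingly reserved for one to four days, and twelve would be too long.

These disks, however, are covered, and can last 16 days in such conditions. Although covered disks reach half of equilibrium in six days for some compounds, this herbicide takes 30, so the deployment lies within its linear window.

The ordinary calculation applies without adjustment. Multiplying 50 ng/L by 0.08 L/day and by twelve days gives an expected yield of about 48 ng per disk.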